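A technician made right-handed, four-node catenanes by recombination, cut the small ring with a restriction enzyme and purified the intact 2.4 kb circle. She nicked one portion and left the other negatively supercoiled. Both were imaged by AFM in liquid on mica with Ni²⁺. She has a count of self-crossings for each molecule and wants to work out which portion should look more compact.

The usual approach equates more crossings with more supercoiling, and its flaw is that images show only the writhe that survives adsorption. That can reverse the ranking in small right-handed catenanes on Mg²⁺-treated mica. There, most plectonemes vanish, while linking induces a positive loop that nicked rings adopt and negative supercoiling opposes.

Here, cutting the small ring released the large one. With no partner, there is no link-induced writhe, and the ordinary derivation applies.

1. The closed circle obeys ΔLk = ΔTw + Wr, with ΔLk negative. In solution, much of that deficit takes the form of plectonemes.
2. Deposition shifts some writhe into twist, although Ni²⁺ preserves more than Mg²⁺ does. The remainder appears as self-crossings.
3. The nicked circle swivels away its torsional stress, leaving only occasional chance overlaps.

The supercoiled portion should therefore look more compact, and the nicked portion more open. She should divide total self-crossings by the number of molecules in each portion and compare those means, reading the higher value as supercoiling in the normal way.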